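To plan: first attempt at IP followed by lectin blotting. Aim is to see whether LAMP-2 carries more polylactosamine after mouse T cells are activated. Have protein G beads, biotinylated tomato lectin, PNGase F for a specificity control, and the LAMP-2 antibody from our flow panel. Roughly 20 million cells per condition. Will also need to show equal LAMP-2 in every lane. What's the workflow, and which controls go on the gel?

I'll immunoprecipitate LAMP-2 and compare tomato lectin signal per unit of LAMP-2. First I need to check which clone the flow antibody is, and that it precipitates and is unconjugated, especially free of biotin.

1. I'll lyse resting and activated cells (48 to 72 hours) in 0.5 mL of 1% NP-40 buffer with protease inhibitors, clarify, match protein and preclear.
2. I'll add 2 to 5 µg antibody overnight at 4 °C, capture with 25 µL beads for two hours, and wash four times.
3. I'll elute by heating in 0.5% SDS with DTT, add NP-40 to 1%, and split equally for mock or PNGase F digestion for an hour at 37 °C.
4. Duplicate gels get both conditions with and without enzyme, plus inputs, an isotype IP and antibody-coated beads without lysate.
5. I'll block one blot in carbohydrate-free blocker, avoiding milk, then use about 1 µg/mL lectin and streptavidin-HRP. The other gets anti-LAMP-2.

I'll normalize to the whole undigested LAMP-2 smear and adjust loading if recovery differs. A cytoplasmic tail antibody is safer for showing LAMP-2 in digested lanes, especially if the flow clone is GL2A7, which can lose its signal after PNGase F. That varies between labs, so I'll test the blotting antibody on mock and digested lysate first. A light-chain-specific secondary will keep heavy chain from masking the 40 to 50 kDa core.

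Tomato lectin can also bind high-mannose glycans, so I'll confirm any increase with endo-beta-galactosidase.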